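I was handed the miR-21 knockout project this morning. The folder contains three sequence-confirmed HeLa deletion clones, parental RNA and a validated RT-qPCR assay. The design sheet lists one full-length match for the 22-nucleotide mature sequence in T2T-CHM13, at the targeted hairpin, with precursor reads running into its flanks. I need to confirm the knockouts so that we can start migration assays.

Could anything else make this RNA? That worry arises with short sequences such as miR-1275 and miR-4466, which also match transcribed ribosomal repeats mostly missing from older assemblies. Even for those, evidence of mature output is mixed, and I would have to test my own cells.

Here the assembly is complete, the match is unique, and the precursor reads belong to our locus. Deletion should therefore remove miR-21. I will run the usual RT-qPCR on clones, parental cells and a blank, then start the migration assays once loss is confirmed.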